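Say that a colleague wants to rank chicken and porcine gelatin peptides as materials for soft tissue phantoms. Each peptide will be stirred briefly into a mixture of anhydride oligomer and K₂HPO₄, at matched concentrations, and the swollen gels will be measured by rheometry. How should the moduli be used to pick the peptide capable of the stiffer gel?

Write each reading as G = P × f, where P is the stiffness obtained by premixing peptide and phosphate, and f is the effect of adding peptide last instead. Then G₁/G₂ = (P₁/P₂) × (f₁/f₂). In this chemistry f can fall below one, though its value for these peptides is unknown, so the ranking could mislead.

For each peptide, compare three directly mixed gels, three premixed gels and three made with the reference base N-methylpiperidin-3-ol. To premix, blend peptide and phosphate thoroughly for at least 30 s, until clear, then add oligomer. If that raises stiffness, rank the premixed gels.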